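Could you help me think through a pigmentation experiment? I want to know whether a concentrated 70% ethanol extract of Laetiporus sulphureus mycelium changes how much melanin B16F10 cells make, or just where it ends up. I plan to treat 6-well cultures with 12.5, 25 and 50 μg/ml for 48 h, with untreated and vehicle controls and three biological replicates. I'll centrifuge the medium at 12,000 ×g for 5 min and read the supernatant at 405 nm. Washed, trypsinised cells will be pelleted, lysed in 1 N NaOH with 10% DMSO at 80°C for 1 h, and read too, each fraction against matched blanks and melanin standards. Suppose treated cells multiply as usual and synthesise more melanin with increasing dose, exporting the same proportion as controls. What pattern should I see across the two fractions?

The extract is the first thing that could contribute more than intended. Laetiporus makes yellow-orange pigments that absorb at 405 nm, so its colour could imitate a dose response in the medium. Blanks containing the same extract dose subtract this, along with most of the phenol red and serum background. Little should survive cell washing, and at 50 μg/ml or less of crude extract, retained colour is unlikely to rival B16F10 melanin.

The spin removes debris, but it also sediments some released melanosomes and pigment aggregates, leaving soluble and finely dispersed melanin. Washing and trypsin likewise remove some surface-bound pigment. These losses understate export, but they would distort the trend only if treatment substantially changed the form of the released pigment, which nothing here suggests. B16F10 medium normally retains measurable colour after clarification, and losing a similar fraction at each dose preserves the fold change. Hot NaOH with DMSO dissolves the cellular melanin and affects matched standards similarly.

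Both fractions should therefore rise with dose above the untreated and vehicle controls, by roughly the same factor. After conversion to melanin per well using each fraction's volume, the sum should increase while the medium's share stays about constant, although that share is a lower bound on true export. Since cell numbers are unchanged, the pattern should also hold per cell. Redistribution alone would instead raise one fraction at the expense of the other.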